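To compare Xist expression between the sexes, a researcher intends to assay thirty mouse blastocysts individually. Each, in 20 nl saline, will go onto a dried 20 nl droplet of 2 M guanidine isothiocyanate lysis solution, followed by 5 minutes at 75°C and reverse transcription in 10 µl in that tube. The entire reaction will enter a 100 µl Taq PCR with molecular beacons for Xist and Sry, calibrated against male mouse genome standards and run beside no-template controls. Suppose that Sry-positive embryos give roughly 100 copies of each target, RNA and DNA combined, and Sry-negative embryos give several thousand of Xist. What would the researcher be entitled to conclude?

The obvious reading is that Sry-positive embryos are male and express little or no Xist, while Sry-negative embryos are female and express it abundantly.

The main thing that could undo this is that the assay counts DNA along with RNA. Females have two X chromosomes, so they would give more Xist signal even without transcription. The size of that contribution can be worked out. A male cell carries one copy each of Xist and Sry, and a blastocyst has very roughly 60 to 100 cells, some with replicated DNA. About 100 copies of each target is therefore what male genomic DNA alone should supply. A female of similar size would have about 200 genomic copies of Xist. Several thousand is at least ten times that, so the great majority must come from RNA.

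Carrying guanidine into the enzyme reactions might also seem risky, but 20 nl of 2 M solution diluted into 10 µl is only 4 mM, falling to 0.4 mM in the PCR. That is too little to inhibit appreciably, and both sexes receive the same amount. Nor are the Sry-negative samples failed reactions, since they amplify Xist strongly in the same tube, and a male's 100 or so Sry copies are well above the detection limit. Because the standards are DNA, incomplete reverse transcription would make the RNA count an underestimate, which cannot create the female excess.

The obvious reading holds. With clean no-template controls, the researcher can conclude that female blastocysts contain thousands of Xist transcripts each, after subtracting roughly 200 genomic copies, whereas males have little or none detectable above their DNA background. This is the pattern expected from imprinted inactivation of the paternal X chromosome, which only female embryos inherit.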